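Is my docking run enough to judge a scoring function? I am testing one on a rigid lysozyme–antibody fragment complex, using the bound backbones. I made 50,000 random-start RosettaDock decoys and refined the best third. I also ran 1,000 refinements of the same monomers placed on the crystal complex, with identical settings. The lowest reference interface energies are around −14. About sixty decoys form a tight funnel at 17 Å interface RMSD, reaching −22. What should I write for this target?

Write that the function fails on this target. Your run is enough.

Random-start docking misleads when the native appears to win. The reference begins inside its funnel, while short searches must land near rival funnels by luck. Even 100,000 decoys can miss a deeper basin, so an apparent win calls for generating competitors by replica exchange before refinement.

You, however, already have a non-native funnel about eight units below the reference. A clearly deeper wrong basin counts whichever search found it. Wider searching could uncover more rivals, but it could not remove this one, and the native basin has had 1,000 refinements of its own. Finish the analysis in the ordinary way.

1. Confirm from the logs that both sets used the same weights and refinement settings, and that no restraint term contributes to just one set.
2. Calculate interface energy identically for both, as the energy of the complex minus that of the separated partners.
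3. Plot it against interface RMSD, with decoys and reference refinements on the same axes.
4. Check that the gap is clear compared with the scatter at the bottom of each funnel. Sixty similar poses make a stray point an unlikely explanation.
5. Inspect a few of the lowest poses to confirm that they show a different binding mode, and that the large RMSD does not come from mismatched chain labels.
6. Report the failure with the plot, the energy gap and the location of the false funnel. Keep those poses for testing later versions of the function.

A native can also score badly because fixed backbones clash where binding requires movement. You used the bound backbones, so that explanation does not apply.

If you later revise the function and the native comes out lowest, run replica exchange before calling it a pass. The present verdict needs no further search.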